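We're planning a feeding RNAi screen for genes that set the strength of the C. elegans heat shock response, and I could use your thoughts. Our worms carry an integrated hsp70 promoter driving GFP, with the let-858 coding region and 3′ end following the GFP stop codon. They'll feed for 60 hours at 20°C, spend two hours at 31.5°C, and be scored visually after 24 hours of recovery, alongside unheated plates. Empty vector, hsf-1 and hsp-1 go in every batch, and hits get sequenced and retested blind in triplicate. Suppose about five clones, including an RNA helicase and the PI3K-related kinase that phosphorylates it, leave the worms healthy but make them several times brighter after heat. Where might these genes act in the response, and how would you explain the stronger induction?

Brightness a day after heating depends on how much message was made and how long it survived, so the structure of your transcript matters. Worm 3′ UTRs are typically around 100 to 200 nucleotides long. Placing the let-858 coding region after the GFP stop creates one of roughly a few kilobases, which makes that stop look premature and invites nonsense-mediated decay (NMD). An RNA helicase and the PI3K-related kinase that phosphorylates it closely match SMG-2 (UPF1) and SMG-1, the core of that pathway. Worms tolerate their loss well, which fits the healthy animals.

Could decay account for the size of the effect? As a rough illustration, extending the message's half-life from 20 minutes to two hours would yield up to six times as much GFP per transcript. Transcription subsides soon after the two-hour pulse, while GFP lasts a day or more, so your score captures nearly all of that extra translation. Unheated worms could stay dark because there is little message to stabilise, making the effect look specific to heat. Your hsf-1 and hsp-1 controls would behave normally, and the hits would retest well.

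Losing NMD might also burden chaperones with truncated proteins and sensitise HSF-1. However, a burden sufficient to raise induction severalfold would probably cause some basal induction too, and message stabilisation already explains the whole increase.

These genes most likely act on the reporter RNA, outside the heat shock response, and I would expect the remaining clones to include other smg genes. To confirm this, measure endogenous hsp-70 and hsp-16.2 RNA alongside GFP RNA at the end of heating and over several hours of recovery. I expect more abundant, longer-lived reporter message with essentially unchanged endogenous induction. Before screening, switch to a short, normal 3′ UTR, or use such a reporter as a counterscreen.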